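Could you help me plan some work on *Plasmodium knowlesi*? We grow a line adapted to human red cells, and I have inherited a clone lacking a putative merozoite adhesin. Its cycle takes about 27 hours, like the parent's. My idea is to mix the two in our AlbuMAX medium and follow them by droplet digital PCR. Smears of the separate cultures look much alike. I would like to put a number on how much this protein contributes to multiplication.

Make one major change, which is to run the competition in human serum alongside AlbuMAX. In *P. falciparum*, losing an invasion ligand can have a barely visible cost in AlbuMAX and a severe one in serum. The mechanism is unknown and the evidence is narrow, so it may not carry over to your species, but a second medium lets you find out.

1. Prepare a single batch of your RPMI base. Add 0.5% AlbuMAX II to one portion and 10% non-immune, blood-group-compatible human serum to another. If you have room, blend them 50:50 for a third arm.
2. Reserve enough of each supplement lot to finish. Use the same Duffy-positive red cells across arms.
3. Grow the mutant and parent separately in each medium for two cycles, so that the shock of switching is less likely to be counted as a cost. Check that the parent multiplies reliably in each.
4. Combine synchronized rings 1:1 in replicate wells at your usual hematocrit. Feed daily and dilute all arms regularly to 1% parasitemia.
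5. Collect DNA at mixing and once per cycle for eight cycles. A badly impaired clone can be almost gone by the fifth.
6. Calibrate your PCR on known DNA mixtures, then measure the mutant fraction p, dropping readings outside the quantifiable range.
7. Regress ln[p/(1−p)] on cycle number for each well, calculating cycles as elapsed hours divided by 27. Reverse the sign of the slope to get the cost per cycle.
8. Give the cost and its standard error for every medium, and test the cycle-by-medium interaction.

An intermediate cost in the blend would support a supplement effect. Repeat with a different serum pool and cell donor, including an independent or complemented clone in both media. If the media agree closely, you can continue in AlbuMAX, although your conclusions will still concern growth in culture.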